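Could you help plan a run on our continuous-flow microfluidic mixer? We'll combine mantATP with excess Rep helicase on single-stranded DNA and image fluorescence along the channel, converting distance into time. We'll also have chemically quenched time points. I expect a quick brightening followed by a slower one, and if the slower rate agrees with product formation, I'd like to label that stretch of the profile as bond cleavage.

Most people would overlay the curves, but agreement cannot establish order: rapid cleavage keeps pace with a slow step preceding it.

Check that the slower rate is independent of Rep concentration and that the phase remains with single-isomer 3′-mant-2′-deoxyATP. Then do the key run with mantATPγS, keeping mant because another dye might miss the phase. Quench the outflow to verify negligible hydrolysis during transit.

RecD2's slow rise survives this substitution, but Rep needs its own test. If yours survives, label it as preceding cleavage. If it vanishes, leave that stretch unassigned.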